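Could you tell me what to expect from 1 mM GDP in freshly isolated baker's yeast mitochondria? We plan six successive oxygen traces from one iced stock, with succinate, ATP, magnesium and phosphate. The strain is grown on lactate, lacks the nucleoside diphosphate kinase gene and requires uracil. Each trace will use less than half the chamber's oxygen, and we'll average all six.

Running out of oxygen is the usual concern, but you have plenty in reserve. More interesting is that you are pooling the first sample of a fresh stock with its successors. If something fades early and never returns, that sample stands apart, and the mean describes none of the runs.

Wild-type mitochondria can behave this way, with GDP raising respiration about 2.3-fold once and about 1.25-fold afterwards. Both responses, however, require nucleoside diphosphate kinase to turn ATP and GDP into GTP and ADP, which then drives phosphorylation. Your strain has no such enzyme, so it has no stimulation to lose.

Expect no rise, and possibly a fall of roughly 10–15%. Subtract each trace's baseline from its rate after GDP, and average all six as planned, including the first.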